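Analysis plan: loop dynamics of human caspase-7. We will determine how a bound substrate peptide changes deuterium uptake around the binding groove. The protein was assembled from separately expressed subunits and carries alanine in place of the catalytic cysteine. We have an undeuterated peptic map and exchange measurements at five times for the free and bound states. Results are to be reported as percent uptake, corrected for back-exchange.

A peptide can be individually corrected only if it also appears in the fully deuterated control. An active protease can break that requirement by cutting itself during incubation, even in 6 M guanidine. Such enzymes call for controls with and without an active-site inhibitor, the latter because covalent inhibition can hide the catalytic peptide. Our construct lacks its catalytic cysteine and cannot cleave itself, so we will use the standard control without inhibitor.

We will incubate the protein for three hours at 25 °C in 6 M deuterated guanidine with reductant, matching the deuterium fraction of the labeling reactions. Quenching, digestion and chromatography will follow the procedure used for the samples.

Percent uptake will be 100 × (m − m0)/(mFD − m0), where m, m0 and mFD are the labeled, undeuterated and fully deuterated centroid masses. We will compare the free and bound states at each time. Any peptide with an unusable control spectrum will be reported in uncorrected daltons, which still allows that comparison.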